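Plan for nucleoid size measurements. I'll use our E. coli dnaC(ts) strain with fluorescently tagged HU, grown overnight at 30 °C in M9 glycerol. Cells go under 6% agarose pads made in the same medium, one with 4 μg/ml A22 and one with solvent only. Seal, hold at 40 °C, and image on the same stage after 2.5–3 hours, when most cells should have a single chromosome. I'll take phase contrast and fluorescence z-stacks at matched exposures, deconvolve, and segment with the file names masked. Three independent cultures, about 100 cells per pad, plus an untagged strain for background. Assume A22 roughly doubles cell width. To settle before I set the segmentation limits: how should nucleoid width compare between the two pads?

Let's draw a rod roughly 1 µm wide and an A22-treated cell roughly 2 µm wide, each with one chromosome. In the rod, the wall confines the nucleoid laterally. If the chromosome were a rigid, self-compacted body, extra room would change little, but it is a soft, folded polymer, so we expect it to spread. Because it is circular, it can also open into a ring or horseshoe.

Could hours at 40 °C produce that shape? Heat and replication arrest may affect folding, but both pads share the strain, temperature and timing. Heat would have to act very differently in the A22 cells to explain the contrast, and we have little reason to expect that to rival a doubling of the available width.

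We should also check what we call width. The same DNA spread over more space will be dimmer, and a threshold tuned on rods could split a ring into lobes or measure just one arm. That could halve the reported width, but we avoid it by grouping the signal within each cell and measuring the outer short-axis span.

So we expect clearly wider nucleoids with A22, by roughly twofold. As rough starting values, we can use 0.5–0.8 µm for controls and 1.2–1.8 µm for widened cells. We should set the same generous limits for both pads, perhaps 0.3–3 µm, allow holes and lobes, and record ring-arm thickness separately, since that needn't increase.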